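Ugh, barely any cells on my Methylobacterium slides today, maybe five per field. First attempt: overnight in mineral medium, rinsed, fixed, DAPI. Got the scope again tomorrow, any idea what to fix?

Most likely overnight was too short. Methylobacterium grows slowly in mineral medium and often needs two or three days to cover a surface. For tomorrow, I'd do this:

1. Start with more cells. Resuspend your densest culture at an OD600 of about 0.3 to 0.5 in fresh medium, check that it has a carbon source (0.5% methanol is usual), and leave it on the slides overnight at 28 to 30°C.
2. Rinse gently, since young films come off easily. Dip once in buffer, then fix in 4% formaldehyde for 15 minutes. Fix a duplicate before rinsing it.
3. Check the stain using a drop of culture dried onto a slide. DAPI at 1 µg/mL for ten minutes in the dark should be plenty.

Look at one slide by phase contrast before and after rinsing. Few cells beforehand means too little inoculum or growth, a big loss means weak attachment, and cells visible by phase but not DAPI mean a staining or filter problem.

If you only need cells to image, settle them on a poly-L-lysine slide for 30 minutes, though that won't tell you about natural attachment. Start spare slides today for 48 and 72 hours too.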